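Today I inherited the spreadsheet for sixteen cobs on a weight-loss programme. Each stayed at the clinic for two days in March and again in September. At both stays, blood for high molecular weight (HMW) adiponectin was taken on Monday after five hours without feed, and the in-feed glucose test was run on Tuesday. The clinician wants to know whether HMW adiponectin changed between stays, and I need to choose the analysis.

I would worry if either sample had been drawn after the glucose meal, since that can push HMW adiponectin up by as much as about half in a typical animal and imitate an improvement. These cobs, though, were bled the day before each test, with the same feed restriction both times. Both values are resting values, so I can compare them as they stand. I'll calculate September minus March for each cob, run a Wilcoxon signed-rank test, and report the median change with a confidence interval.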